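A fly biologist who activates a brain driver expects any change in sleep to come from the brain. But the driver can label the nerve cord too. When extra sleep is followed by less, that apparent rebound probably comes from cord neurons that nobody intended to touch.

Or take the Ly6G antibody, a standard way to deplete neutrophils. In an allergic mouse lung, many eosinophils carry its target and can decline, probably because it removes them too. Both tools were called specific before every population had been examined, so one group is credited with another's work.

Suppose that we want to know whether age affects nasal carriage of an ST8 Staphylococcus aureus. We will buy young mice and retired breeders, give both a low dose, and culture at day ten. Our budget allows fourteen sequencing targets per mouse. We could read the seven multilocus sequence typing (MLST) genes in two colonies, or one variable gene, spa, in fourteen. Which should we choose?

Seven genes sound safer, but they are conserved, and define a broad group. That group is our driver, and any resident staphylococci within it are our nerve cord. If the breeders arrive as carriers, we might mistake their past for greater susceptibility.

Commercial mice really can carry ST8 residents, and may give back only those, so that an inoculation which failed everywhere scores 100%. Choose spa, which can separate strains within ST8. Fourteen colonies will also catch a 20% minority about 95% of the time. Support it with nasal and fecal cultures of each shipment before dosing, and exclude cages with carriers. Type the stock and saved residents too, and if they share a spa type, compare genomes before claiming colonization.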